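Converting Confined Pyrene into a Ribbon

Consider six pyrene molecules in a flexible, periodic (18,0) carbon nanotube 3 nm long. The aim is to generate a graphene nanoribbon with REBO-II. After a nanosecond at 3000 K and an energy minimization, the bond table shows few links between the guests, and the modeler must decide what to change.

The natural first move is more heat, but this destabilizes the wall. Stripping off the hydrogen that obstructs fusion also disappoints, since uncapped carbon tends to form cages or inner tubes. Instead, retain every atom and increase β in the C–H attraction, B·exp(−βr), from 1.4344 to about 1.54 Å⁻¹, softening the bond to 3.8 eV. Only a slim range works, so test 1.50–1.57 in increments of 0.01. Seek a planar, hexagon-rich product with about 0.3 bound hydrogens per guest carbon. Increase β if hydrogen-rich fragments survive, and decrease it if bare edges curl.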